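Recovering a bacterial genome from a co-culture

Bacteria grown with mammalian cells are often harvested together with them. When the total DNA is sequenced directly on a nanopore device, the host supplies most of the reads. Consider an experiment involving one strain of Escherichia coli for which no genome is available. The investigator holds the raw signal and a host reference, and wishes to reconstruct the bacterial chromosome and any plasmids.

The usual approach is to subtract host alignments and assemble the remainder. Its flaw is that host repeats, and probably low-quality reads, also fail to align. They may outnumber the bacterial reads, tangling the assembly and forming spurious plasmids.

Subtraction should therefore be followed by selection for Dam methylation, which E. coli has and mammals lack. Call 6-methyladenine from the signal, preserve the modification tags, and locate Dam sites within each read. No bacterial reference is required. Calculate M/(M + U), where M counts sites with methylation probability above 0.8 and U counts those below 0.2. Begin by accepting reads with M + U of at least three and a score of at least 0.5, then tune the cutoff to exclude nearly all host-aligned controls. Assemble the accepted reads and screen plasmids against host repeats.

Amplified DNA and Dam-negative strains are unsuitable, and small plasmids may be filtered out. Supporting evidence is narrow, and newer chemistry or complete host references may reduce the gain. A parallel assembly of all non-host reads shows whether selection helped.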